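Glacier algae stored for months in the cold can still give a respectable fluorescence ratio, Fv/Fm, with no detectable photosynthetic electron transport. I gather that the ratio describes only the potential of whatever machinery still fluoresces. To see it work, one has to turn up the light and measure the flow.

My other reading was on fly sperm, which develop in bundles and are separated by travelling cones of actin. In a mutant, the cones can move normally yet fail to wrap each sperm in its own membrane, as electron microscopy reveals. In both cases, something necessary is in place and gets mistaken for the finished job.

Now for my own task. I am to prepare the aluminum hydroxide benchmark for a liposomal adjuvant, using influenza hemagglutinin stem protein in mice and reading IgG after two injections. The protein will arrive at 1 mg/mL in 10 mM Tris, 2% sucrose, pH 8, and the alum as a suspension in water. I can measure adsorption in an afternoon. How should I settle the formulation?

That quick assay would have me judging by a prerequisite, and a prerequisite can be met while what follows falls short. Bound protein is my fluorescence ratio or my moving cone, and antibody is my electron flow or my wrapped sperm. If I stop at binding, I may overrate my benchmark and credit the liposomes for beating a feeble opponent.

Neither reading tells me which variable to change. That is a separate fact: this antigen adsorbs above 90% in low-salt Tris yet immunizes mice poorly, and does much better with salt. The evidence is narrow, and particle aggregation is only a proposed explanation.

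I will start with 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, allowing for dilution by the alum, with PBS as a second candidate. I will recheck epitopes and adsorption, accepting 70–80%. Then I will give 0.1, 1 and 10 µg at fixed aluminum and choose by IgG across the doses.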